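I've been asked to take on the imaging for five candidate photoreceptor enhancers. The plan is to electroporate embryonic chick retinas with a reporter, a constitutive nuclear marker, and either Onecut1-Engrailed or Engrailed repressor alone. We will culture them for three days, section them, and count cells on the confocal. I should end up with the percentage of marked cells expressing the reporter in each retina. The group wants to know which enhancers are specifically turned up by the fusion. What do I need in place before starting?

The main thing missing is a set of enhancers that have nothing to do with photoreceptors. In this tissue the fusion raises several reporters about 2- to 4-fold, and the bipolar-cell Chx10 enhancer is one of them. Those extra positive cells will be there whether I count them by microscope or by cytometer. An enhancerless plasmid would only give me dark sections under both effectors, so it can't warn me.

First, I'll choose three references from different unrelated cell types, including Chx10. With just one, I could land on a reporter that stays flat and miss the rise. They must be in the candidates' backbone and give countable cells at day three, since a baseline near zero makes a ratio unstable.

Second, I'll electroporate all eight reporters side by side, each with the marker and each effector, in replicate retinas. I'll keep imaging settings and scoring thresholds the same between effectors.

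Third, I'll calculate one percentage per retina. For each reporter, the fold change is the mean percentage with fusion divided by the mean with repressor alone.

I won't automatically divide out the references' response. It might be nonspecific activation, but it might be a real result of blocking Onecut1, such as a general push toward differentiation, and I could be throwing away true responses.

Last, I'll let the references determine the analysis. If all are flat, I'll use the ordinary comparison with repressor alone. If they disagree, I'll ask for an independent Onecut1 knockdown to see whether our key candidate's rise comes from losing the factor. If they rise together, I'll first try dividing each candidate's fold change by theirs, with a confidence interval that includes the uncertainty in both. An interval wholly above 1 means the candidate rises more, and I'll describe that as specific only on the stated assumption that it shares their background. Candidates that only keep pace will go into my report as increased, with no claim of specificity.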